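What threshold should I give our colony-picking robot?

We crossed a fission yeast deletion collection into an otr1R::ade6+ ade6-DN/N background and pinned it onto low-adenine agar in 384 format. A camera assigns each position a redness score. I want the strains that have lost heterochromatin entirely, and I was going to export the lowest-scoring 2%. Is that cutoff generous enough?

Best answer: Use a window centered on clr4∆, pinned alongside the parent in the same background. The color of complete loss depends on the endogenous ade6 allele. Although clr4∆ looks almost white with ade6-m210, it is distinctly pink with your ade6-DN/N, so exporting the palest tail could miss your targets. That tail can hold chaperone or transcription mutants, or strains unable to make pigment, and it does not signify greater heterochromatin loss. Results vary between labs, so check where your controls score before programming the robot.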